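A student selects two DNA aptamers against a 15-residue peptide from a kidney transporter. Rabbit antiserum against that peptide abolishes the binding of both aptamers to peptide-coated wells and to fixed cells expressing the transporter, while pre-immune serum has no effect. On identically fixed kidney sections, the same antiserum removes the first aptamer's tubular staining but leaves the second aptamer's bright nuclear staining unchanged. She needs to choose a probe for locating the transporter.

**When can on-target staining survive an antiserum block?**

It can survive when the antibodies occupy one part of the peptide and the aptamer binds another.

**Does that explanation fit here?**

No, it does not. This antiserum stops both aptamers from binding the peptide and the fixed transporter, so it already obstructs both sites. A search for an uncovered epitope is unnecessary.

**Which probe should she choose?**

She should read the block in the usual way and proceed with the first aptamer. The second aptamer's nuclear signal is most likely off-target.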